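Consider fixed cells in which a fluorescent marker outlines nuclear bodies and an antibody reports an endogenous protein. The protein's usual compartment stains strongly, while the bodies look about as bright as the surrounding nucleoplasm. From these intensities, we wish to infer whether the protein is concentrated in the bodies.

Background-subtracted staining is roughly concentration multiplied by detection efficiency. Dividing body signal by adjacent nucleoplasmic signal gives

A = E × D,

where E is true enrichment and D is detection efficiency inside relative to outside. Thus A = 1 could mean no enrichment, or fivefold enrichment detected one-fifth as well.

Staining in other compartments cannot determine D. Neither can staining the marker's tag, since D depends on exposure of the target's own epitopes as well as penetration.

We therefore need bodies where E is known. Express a fluorescent target fusion, with and without the marker, retaining its epitopes and deleting any diverting signal, such as a mitochondrial presequence. Apply the identical antibody and protocol, using a separate colour. Confirm that diffuse fusion stains, and include faint cells. The fusion's own body-to-nucleoplasm ratio estimates E, so

D ≈ antibody ratio / fusion ratio.

With D near one, flat endogenous staining supports "no detectable enrichment". With enriched fusion but flat staining, recruitment is undetermined. Without fusion in the bodies, D stays unknown.

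This calibrates detection only. How often D is small is unknown, so measure it in your system.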